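Staining the colon wall for bacterial lipopolysaccharide is meant to reveal a leaking gut. It works within rhesus macaques, but a macaque threshold condemns healthy African green monkeys. Their lining is intact, and their strong staining possibly reflects immune cells that store and tolerate the material.

Correlating two super-resolution images is meant to reveal whether proteins share a location. A scarce protein, however, gives a patchy signal that probably drags the correlation toward zero. Cells with more of it can then score higher without any change in its distribution.

Each measure favours samples rich in something that it was never intended to assess.

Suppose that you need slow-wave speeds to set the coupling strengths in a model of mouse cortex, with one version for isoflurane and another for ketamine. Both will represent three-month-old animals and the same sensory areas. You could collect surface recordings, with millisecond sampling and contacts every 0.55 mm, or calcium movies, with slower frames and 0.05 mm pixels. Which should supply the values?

These values, too, may carry an unwanted contribution. Wavefront complexity corresponds to retention in the colon and abundance in the images. Limited evidence indicates that isoflurane produces more of it, and wide spacing converts it into speed, probably by cancelling local timing gradients. Your model could assign stronger coupling to the wrong state.

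A separate baseline solves the monkey problem, but no universal correction exists here. Coarse sampling can reverse the speed order under one pipeline, while making the responsible waves look planar. Use the movies, remembering that calcium is an indirect signal.

1. Image each anaesthetic at the dose being modelled.
2. Downsample in stages from 0.05 to 0.55 mm, repeating wave detection each time.
3. Plot speed, planarity and wave count against spacing.
4. Fit the model to a speed difference only if it persists toward finer spacing. Where the curves cross, label it scale-dependent and compare model with data at matched spacing.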